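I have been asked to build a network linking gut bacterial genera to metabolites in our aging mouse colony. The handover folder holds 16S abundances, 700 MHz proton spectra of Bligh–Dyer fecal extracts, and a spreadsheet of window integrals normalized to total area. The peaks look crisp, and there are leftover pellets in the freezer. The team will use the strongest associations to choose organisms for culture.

My network depends on what those integrals contain. Crisp peaks can sit on broad, variable background, probably from macromolecules. A genus that tracks this background would seem linked to many weak metabolites at once. Dividing by total area cannot undo added area.

I'll first overlay the unnormalized spectra at equal scale across 1–5 ppm. If their baselines spread apart, I need ultrafiltered material, ideally for every mouse. That means rinsing 3 kDa filters ten times and spinning fecal water at 14,000 × g for 30 minutes at 4 °C.

If I can only get matched references from each age group, I'll correct the existing spectra. From each point I'll subtract the minimum within ±175 Hz, then subtract the mean of the result's signal-free first sixteenth. I'll vary that width, use the best match to the filtered baselines throughout, mask water generously, and rebuild the spreadsheet.

I'll shortlist only associations that withstand neighboring widths and agree with the filtered samples. The correction's accuracy is unproven, so the metabolites behind our choices need standard additions.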